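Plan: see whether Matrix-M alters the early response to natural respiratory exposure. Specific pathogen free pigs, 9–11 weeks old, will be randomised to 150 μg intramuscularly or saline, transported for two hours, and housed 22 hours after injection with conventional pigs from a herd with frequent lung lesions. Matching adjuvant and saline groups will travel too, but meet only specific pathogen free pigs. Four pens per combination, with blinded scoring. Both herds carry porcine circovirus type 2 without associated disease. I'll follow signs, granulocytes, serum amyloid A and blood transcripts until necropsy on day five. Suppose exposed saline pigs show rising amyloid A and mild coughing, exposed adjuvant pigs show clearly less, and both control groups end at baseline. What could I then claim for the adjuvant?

My first thought is the circovirus. Immune stimulation and stress can favour its replication, so injection, transport and mixing might add a second infection. To explain this result, though, it would have to produce coughing and an acute-phase response within five days, preferentially in exposed saline pigs. Circovirus disease generally takes weeks to develop, both herds carry the virus without disease, and both transported control groups end at baseline. If the adjuvant boosted it appreciably, I would expect the adjuvant pigs to do worse, which is the opposite of the supposed result. I don't think it changes the reading.

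Next I wonder about the adjuvant's own inflammation. Matrix-M can transiently raise granulocytes, amyloid A and interferon-related transcripts during the first day or two, overlapping the start of exposure. The adjuvant-only group measures that directly, so I can compare each exposed group with its matching control over time. A smaller later amyloid A rise might by itself mean a dampened response, but less coughing under blinded scoring suggests that the pigs really were less affected.

Finally, I consider how far five days of natural contact can take me. Exposure will vary with the donor pigs, but randomisation and four pens per combination should handle a clear difference, with pen as the unit. The short window does limit the scope, since I cannot distinguish prevention from delay, and slow infections such as Mycoplasma hyopneumoniae will barely have begun.

I would claim that Matrix-M, given 22 hours beforehand, reduced early clinical signs and the systemic acute-phase response to contact with conventional pigs over five days. That is consistent with useful innate immune modulation, and the design supports attributing it to the adjuvant. Claims of reduced infection, protection against a particular pathogen or lasting benefit would need pathogen loads and longer follow-up.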